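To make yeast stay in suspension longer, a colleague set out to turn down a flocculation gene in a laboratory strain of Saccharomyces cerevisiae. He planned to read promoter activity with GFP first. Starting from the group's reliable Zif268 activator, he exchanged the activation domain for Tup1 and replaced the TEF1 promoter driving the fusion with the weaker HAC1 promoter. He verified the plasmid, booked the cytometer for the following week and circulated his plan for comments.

The weak point is the assumption that Zif268 will remain harmless with a corepressor attached. Direct Tup1 fusions can leave colonies too small to pick after a week or more. Lowering expression about tenfold with HAC1 sounds cautious, but the problem occurs at that level too. Zif268 reads only nine bases, so it probably delivers Tup1 to many native genes, some of them essential.

I recommend rebuilding with TetR, whose 19-base operator is unlikely to occur by chance and whose Tup1 fusion permits ordinary growth. He can keep the HAC1 promoter and use it to drive TetR, an SV40 nuclear localisation linker and Tup1, in that order. The target promoter needs four tet operators, and its output without repressor should be remeasured because insertions can change it. He should then look for mostly dark cells that brighten in 50 µM tetracycline.

This advice rests on sparse, qualitative observations. Since his plasmid already exists, he can transform both versions side by side and keep the booking only if he has healthy colonies within three days.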